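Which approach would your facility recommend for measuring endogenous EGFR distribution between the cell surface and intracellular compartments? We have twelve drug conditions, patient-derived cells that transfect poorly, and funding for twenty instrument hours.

I'd use sequential surface and intracellular immunofluorescence in a 96-well imaging plate on an automated confocal. It measures endogenous EGFR without transfection and needs few cells.

After treatment, fix in 4% methanol-free formaldehyde for 10 to 15 minutes. Stain without detergent using an extracellular-domain EGFR antibody and its secondary. Briefly refix, permeabilise with 0.1% Triton, then stain total EGFR with a cytoplasmic-domain antibody from another species. Add nuclear and whole-cell stains for segmentation. If any treatment is an EGFR antibody, choose a noncompeting surface clone.

Run triplicate wells at 40x, aiming for a few hundred cells per condition. Report the surface-to-total ratio relative to vehicle, plus total intensity and intracellular puncta. The ratio is a relative index, and the total helps separate internalisation from degradation. Include secondary-only wells and serum-starved cells with and without 100 ng/mL EGF for 15 minutes.

Budget three hours for a pilot, twelve for three independent experiments and five for repeats. In the pilot, apply the cytoplasmic-domain antibody without detergent to check that fixation hasn't made the cells leaky.

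Flow cytometry of intact and permeabilised samples is faster if you have plenty of cells and only need amounts, although detachment can alter surface EGFR. Surface biotinylation with a western blot is a good way to confirm hits without using microscope hours.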